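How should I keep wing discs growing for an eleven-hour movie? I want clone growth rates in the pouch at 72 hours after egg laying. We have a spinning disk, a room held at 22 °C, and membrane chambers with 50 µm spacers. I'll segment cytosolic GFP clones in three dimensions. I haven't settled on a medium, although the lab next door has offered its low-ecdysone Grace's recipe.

Best answer. Most people would worry that bending discs distort area measurements, but your three-dimensional segmentation takes care of that. I'd think harder about borrowing a recipe across developmental stages for such a long run. Conditions adequate for older tissue can leave younger tissue intact but sluggish, perhaps because nothing replaces the animal's removal of growth inhibitors.

That recipe was developed mainly for older discs, and yours will probably be held back by adenosine, which larvae clear enzymatically. Your rates could come out too low, with a plateau that looks developmental.

Use the recipe, but add adenosine deaminase. Buffer 47 ml of Grace's with 5 mM Bis-Tris, adjust to pH 6.6–6.7, filter, and add 2.5 ml of fetal bovine serum and 0.5 ml of 100× penicillin-streptomycin. On the day, add 20-hydroxyecdysone to 20 nM and 41.5 µl of freshly diluted enzyme at 10 µg/ml, giving 8.3 ng/ml. Skip methoprene, which is reported not to help. The evidence for the enzyme is qualitative and lots vary, so record its specific activity. If hourly rates flatten, compare siblings with and without it, and titrate, before reaching for insulin.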